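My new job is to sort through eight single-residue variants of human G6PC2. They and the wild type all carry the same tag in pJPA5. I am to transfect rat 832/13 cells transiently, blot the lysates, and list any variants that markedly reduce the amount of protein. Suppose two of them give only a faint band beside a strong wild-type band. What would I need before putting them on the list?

My first thought is whether I need to reclone anything. A common vector can mislead when the comparison is between related proteins. Human G6PC2 looks far scarcer than G6PC1 from pcDNA3.1D in these cells, and that difference largely goes away in pJPA5. If I were explaining a gap between those two, I would want both in a second vector.

But each of my constructs is G6PC2 with one residue changed, and I am only looking for marked losses. One vector is enough for that. Variants such as His177Tyr and Tyr207Ser are low whether they are made from pcDNA3.1D in COS cells or from pJPA5 in 832/13 cells. Nine more clones would be needless work.

So the effort goes into a good blot. I will include wild type and empty vector in each transfection, repeat with independent plasmid preparations, and load dilutions so that the bands are quantifiable. After correcting for loading, I will express each variant as a fraction of wild type. I am staying with pJPA5, and any variant that is consistently far lower goes on the list.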